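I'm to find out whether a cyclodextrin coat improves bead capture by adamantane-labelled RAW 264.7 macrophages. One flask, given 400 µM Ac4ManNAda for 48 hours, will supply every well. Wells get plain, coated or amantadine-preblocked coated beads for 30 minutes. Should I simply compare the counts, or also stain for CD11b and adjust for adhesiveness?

The label sits on living cells whose behaviour I'm scoring. Labels can change behaviour, and they mislead when that change is credited to something else. A fluorescent histone used to follow cell division, for instance, can slow the proliferation being timed.

This labelling does activate RAW cells without any cyclodextrin, probably through adamantane, raising CD11b, CD86 and F-actin. Against unlabelled cells, that could pass for recognition. But it needs groups that differ in labelling, and mine share one flask. They start equally activated, and my claim concerns only labelled cells.

So I'll compare the counts directly, with no adjustment. Coated minus plain estimates recognition, and preblocking should remove much of that difference.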